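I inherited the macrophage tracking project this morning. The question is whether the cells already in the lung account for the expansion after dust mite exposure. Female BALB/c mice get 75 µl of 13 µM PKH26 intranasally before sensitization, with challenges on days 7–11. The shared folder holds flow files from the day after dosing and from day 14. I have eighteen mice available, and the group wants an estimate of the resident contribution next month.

A quick estimate could count dendritic cells as resident macrophages. They can carry dye briefly during challenge week, which neither set of files covers. Clean saline mice, monocytes or granulocytes wouldn't reassure me either.

I'll therefore harvest on days 8 and 11, each time taking four labeled allergen mice, four labeled saline mice and one undyed allergen mouse for thresholds. The peak of uptake isn't established, so I want both days.

Keeping the panel constant, I'll split off dendritic cells by CD64 and MerTK before opening the dye channel. For them, monocytes, eosinophils, neutrophils and both macrophage compartments, I'll record positive counts and positives divided by the gate total.

I need separate alveolar and interstitial baselines from the early files. Plenty of interstitial label is plausible and doesn't mean bad dosing, though I should check for alveolar spillover with Siglec-F.

If dendritic cells light up, I'll exclude them more strictly and see whether my estimate holds. Rising macrophage numbers at a steady labeled fraction would then suggest proliferation, which I'd corroborate with Ki67.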